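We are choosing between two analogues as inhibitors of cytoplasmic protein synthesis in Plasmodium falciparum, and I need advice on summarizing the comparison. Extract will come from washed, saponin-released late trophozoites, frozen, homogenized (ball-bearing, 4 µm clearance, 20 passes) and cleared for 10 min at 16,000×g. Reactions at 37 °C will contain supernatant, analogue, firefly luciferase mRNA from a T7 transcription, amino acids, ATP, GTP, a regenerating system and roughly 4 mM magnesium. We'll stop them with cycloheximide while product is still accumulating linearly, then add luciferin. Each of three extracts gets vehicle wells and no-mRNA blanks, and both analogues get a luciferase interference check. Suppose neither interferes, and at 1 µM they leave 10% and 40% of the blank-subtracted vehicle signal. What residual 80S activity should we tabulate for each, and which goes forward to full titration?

If the tabulated values proved wrong despite clean controls, the likeliest hidden step would be assigning all mRNA-dependent light to 80S ribosomes. Mitochondrial or apicoplast ribosomes translating the reporter would pass both the no-mRNA blank and the luciferase interference check.

Their contribution would have to be substantial to matter. If they supplied 5% of the vehicle signal and resisted both analogues, the true residuals would be about 5% and 37%, with the ranking unchanged. Reversing the ranking would require them to make roughly a quarter or more of the signal, with the analogues affecting them very differently.

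Even 5% is implausible here. Cytoplasmic ribosomes vastly outnumber organellar ones in trophozoites, and the 16,000×g spin removes much of the organellar material. Any ribosomes released by freezing or homogenization would still need their own factors and tRNAs, now heavily diluted, and would have to initiate on a message not designed for them, at magnesium levels suited to cytoplasmic translation. Their output of full-length luciferase should be negligible.

Since the reactions are stopped in the linear phase, the signal ratios can be read as relative translation rates. Tabulate 10% and 40% residual 80S activity at 1 µM (90% and 60% inhibition), and take the analogue leaving 10% forward to full titration.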